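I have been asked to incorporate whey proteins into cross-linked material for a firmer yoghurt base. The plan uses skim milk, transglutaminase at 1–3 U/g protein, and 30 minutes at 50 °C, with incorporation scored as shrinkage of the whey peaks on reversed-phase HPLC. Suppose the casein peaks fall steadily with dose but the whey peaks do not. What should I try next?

Most people would suspect dead enzyme, but falling casein peaks would dispose of that worry. What bothers me is scoring a substrate's disappearance at one position without knowing where the products go. A separation reports molecules that travel together as one substance, and we give it the familiar name. In cloning, a long PCR fragment can give the expected gel band yet join poorly, probably because copies with incomplete ends run with the whole ones.

Here, all the casein leaving its own peaks has become something else. Casein is so plentiful that a small share of its products under the whey peaks could conceal the incorporation I want. I might abandon a working process, or add enzyme needlessly.

Whey peaks can even enlarge in this system while the monomers dwindle, probably from co-eluting cross-linked products. Their failure to shrink would not show that whey had escaped the enzyme.

So I would change the measurement first. I would run identically heated 0, 1, 2 and 3 U/g samples, unheated milk and protein standards on non-reducing 4–20% SDS-PAGE. Dose-dependent fading of whey monomers would indicate modification, which I could quantify by calibrated densitometry. Only if those bands also held steady would I revise the treatment.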